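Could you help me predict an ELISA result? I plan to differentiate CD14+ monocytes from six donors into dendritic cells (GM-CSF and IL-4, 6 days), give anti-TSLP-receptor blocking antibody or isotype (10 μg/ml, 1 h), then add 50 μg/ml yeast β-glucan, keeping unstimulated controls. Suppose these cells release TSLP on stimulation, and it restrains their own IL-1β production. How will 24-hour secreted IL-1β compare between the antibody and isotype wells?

Let's follow the IL-1β from the start. Glucan engages dectin-1 and induces pro-IL-1β, which must be cleaved and released before we can measure it. Meanwhile, TSLP is secreted and acts back on the cells. In isotype wells that brake works, while in antibody wells it is blocked, so more precursor is made or processed.

Could the extra stay inside the cells? Some will, but particulate yeast glucan can drive both priming and processing. A little released cytokine will also be consumed or degraded. To hide the difference, processing would have to be at its ceiling or losses much greater after blockade, and we have no reason to expect either.

Could six days in GM-CSF and IL-4 create a response that natural dendritic cells lack? Possibly, but that only affects how far we generalise. We are predicting for these cultured cells, in which we have assumed the brake exists, and both arms share the same history.

So we expect more secreted IL-1β at 24 hours with anti-receptor antibody than with isotype, compared within each donor, while unstimulated wells stay near background. The size of the rise will depend on how strong the brake is and how completely we block it.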